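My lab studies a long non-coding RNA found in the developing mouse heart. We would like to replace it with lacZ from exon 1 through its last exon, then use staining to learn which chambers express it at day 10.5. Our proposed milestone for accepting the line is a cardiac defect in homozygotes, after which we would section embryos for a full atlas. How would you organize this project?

Make agreement between staining and endogenous RNA your milestone for the atlas, and assess the heart defect separately. A replacement can produce a phenotype without reporting expression. This happens at mouse Hotair, where a 2.3 kb replacement from exon 1 fails as a reporter, while a 0.43 kb replacement from exon 2 stains faithfully and gives the same phenotype. For your gene it is only a risk to check, since many lncRNA replacements from exon 1 stain well.

1. Build the allele as planned.
2. At day 10.5, stain a pilot batch containing heterozygotes, wild-type littermates and embryos from a proven lacZ line.
3. Locate the native transcript by in situ hybridization in hearts of the same age.
4. If the RNA is present and the controls behave, but staining is absent or misplaced, attribute the problem to the allele. Try an exon 2 start first, and pilot it likewise. Its leftover RNA might retain function, so keep the full deletion as your null and compare phenotypes.
5. When stain and transcript coincide, accept that reporter and cut the day 10.5 atlas.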